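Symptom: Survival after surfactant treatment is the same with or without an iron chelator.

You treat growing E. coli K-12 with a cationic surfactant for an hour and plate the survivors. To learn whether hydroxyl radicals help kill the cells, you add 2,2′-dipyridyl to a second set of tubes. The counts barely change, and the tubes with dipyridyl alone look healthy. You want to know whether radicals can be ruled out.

Diagnosis: They cannot be ruled out yet. Dipyridyl that is harmless alone can increase the radical signal, DNA breaks and killing caused by a membrane-active agent. In principle, that harm could mask protection. Reports differ between agents, so check yours.

Remedy: Test solvent and surfactant with 0, 250 and 500 µM dipyridyl in at least three independent cultures. In every condition, measure colony-forming units (CFU) and read the radical probe hydroxyphenyl fluorescein (HPF) by flow cytometry, including no-dye controls. Calculate log10(CFU without surfactant / CFU with surfactant) at each chelator dose.

- If signal and killing both fall, radicals may contribute.
- If the signal reaches baseline but killing persists, they are probably not required.
- If the signal persists or rises, the test is inconclusive. Extra killing indicates an interaction with the chelator.

Whatever happens, compare killing and HPF with and without oxygen, omitting dipyridyl. Use anaerobic starters and purged medium, and confirm that an obligate aerobe cannot grow. Undiminished killing means reactive oxygen is not required, although it may contribute in air.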